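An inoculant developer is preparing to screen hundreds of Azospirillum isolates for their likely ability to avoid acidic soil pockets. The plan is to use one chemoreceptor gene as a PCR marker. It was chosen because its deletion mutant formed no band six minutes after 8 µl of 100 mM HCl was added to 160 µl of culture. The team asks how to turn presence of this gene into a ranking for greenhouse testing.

The ranking is useful only if the gene governs avoidance, so work back to what produced the band. Mixed dose equals stock × added volume / total volume: 100 × 8 / 168 = 4.8 mM. That can lower broth pH by about two units, which you can check by titration. A missing band could thus reflect either failed steering or altered behavior in acidified culture. Complementation and salt controls would look the same either way.

To isolate steering, keep bulk pH constant. Feed 25–100 mM HCl through a microneedle at about 0.4 picoliters per minute into 270 µl. Film from five seconds before insertion to 30 seconds after, and plot nearby swimmers as a percentage of their starting count. Use at least three movies each of wild type, a motile nonchemotactic control, and single and combined receptor deletions.

If the marker mutant flees normally, absence of that gene cannot justify rejecting an isolate. If only a double deletion stops escape, either gene may suffice, so screen for both. Then film several ranked isolates to check that the prediction transfers.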